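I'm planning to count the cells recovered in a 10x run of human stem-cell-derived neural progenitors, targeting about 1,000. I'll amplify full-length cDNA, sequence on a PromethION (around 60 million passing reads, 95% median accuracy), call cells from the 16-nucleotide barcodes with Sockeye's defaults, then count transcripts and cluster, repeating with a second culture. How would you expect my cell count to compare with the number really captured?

At first glance, one barcode means one cell, so you'd count about 1,000. But at 95% accuracy, only roughly half of barcode reads are perfect, and with 60,000 reads per cell, recurring errors could give particular variants hundreds of reads. Quality and whitelist filtering remove most, though some variants match other valid barcodes. A permissive knee cutoff can admit those, and Sockeye's default depends on the version.

So I'd expect some overcounting, though I can't say how much. Phantoms could form a low-count cluster, and your second culture would reproduce it. Before trusting the total, check whether low-count barcodes lie within two edits of abundant ones, or compare with short reads.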